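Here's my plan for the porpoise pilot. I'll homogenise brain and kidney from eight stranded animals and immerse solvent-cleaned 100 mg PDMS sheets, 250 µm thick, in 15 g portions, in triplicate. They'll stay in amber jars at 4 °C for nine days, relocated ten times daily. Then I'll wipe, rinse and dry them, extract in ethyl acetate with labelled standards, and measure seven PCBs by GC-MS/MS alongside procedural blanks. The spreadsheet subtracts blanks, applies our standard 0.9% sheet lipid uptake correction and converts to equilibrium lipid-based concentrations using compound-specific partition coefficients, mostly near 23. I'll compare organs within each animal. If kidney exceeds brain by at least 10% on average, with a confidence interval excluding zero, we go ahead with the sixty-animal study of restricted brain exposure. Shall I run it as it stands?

The decision rests on a 10% difference between organs, so the errors that matter are those that affect brain and kidney sheets unequally. Pairing removes differences in age and body burden, and a shared partition coefficient cancels in the ratio. Labelled standards cover extraction losses, while blanks cover laboratory contamination. Depletion is also minor: at a coefficient of 23, a sheet holds as much PCB as about 4 mg of lipid, against 300 mg in a portion assumed to contain just 2% lipid.

Equilibration is less certain. Thin sheets and ninety relocations work against local depletion, but transport through cold homogenate may differ between tissues, and a single thickness at a single time cannot show that both have finished. Slower uptake from brain would resemble restricted exposure.

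The fixed lipid correction is the larger concern. Lipid absorbed into PDMS survives wiping and brings its PCBs into the extract. At 0.9% uptake and a coefficient of 23, it adds about 21% to the amount in the polymer itself. Applying the same correction to both organs leaves their ratio unchanged, so any real difference in uptake passes straight into the result. Such a difference is plausible because brain is rich in cholesterol and polar membrane lipids, whereas kidney may offer more storage fat, which enters silicone more readily. If kidney sheets took up 0.9% and brain sheets 0.4%, identical true concentrations would give a ratio of 1.207 to 1.092, or about 1.11. That would meet the criterion, potentially in every animal, and procedural blanks would reveal nothing.

Whether uptake actually differs is unknown, but it is clear that the present design could not distinguish this from the hypothesis. The pilot should run with each sheet weighed on a microbalance before exposure and after drying to constant mass, using its own gain in place of 0.9%. Thinner sheets should also accompany both tissues from two animals, to confirm that corrected concentrations agree between thicknesses.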